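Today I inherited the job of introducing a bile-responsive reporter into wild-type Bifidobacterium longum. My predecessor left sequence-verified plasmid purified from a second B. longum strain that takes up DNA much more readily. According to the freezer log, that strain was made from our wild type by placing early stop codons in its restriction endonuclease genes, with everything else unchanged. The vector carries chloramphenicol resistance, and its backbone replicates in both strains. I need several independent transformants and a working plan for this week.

My first question is whether the donor marks its DNA as the recipient does. Borrowing an easily transformed relative can backfire, since even strains of one species differ in their restriction–modification systems. Their plasmid can perform worse than unmethylated DNA, so with an unverified donor I would switch to dam⁻ dcm⁻ E. coli.

The freezer log settles it. This donor comes from the recipient itself and retains its methyltransferase and specificity genes. The plasmid therefore carries the wild type's own protective pattern. Passing it through E. coli would only throw that protection away. I will use the DNA I was given.

1. I will grow the wild type anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4.
2. I will chill the culture, wash the cells twice in cold 10% glycerol, and concentrate them 75-fold.
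3. I will mix 100 µL of cells with 250 ng of plasmid and leave them on ice for 15 minutes. Another aliquot will receive no DNA.
4. I will pulse each sample for about 5 ms in a 1 mm cuvette, starting at 1.5 kV.
5. I will add 0.9 mL of broth and let the cells recover anaerobically for 2.5 hours at 37°C.
6. I will plate measured volumes on 10 µg/mL chloramphenicol, provided that this suppresses the untransformed strain, and incubate anaerobically for two to three days.
7. I will calculate efficiency as colonies divided by the product of micrograms used and fraction plated. With 0.25 µg and a tenth plated, I divide by 0.025.

If the no-DNA plate is clear, I can pick colonies and confirm that they carry the reporter. These settings are only a starting point, so a poor yield would send me to the voltage and the condition of the cells. The plasmid source needs no change.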